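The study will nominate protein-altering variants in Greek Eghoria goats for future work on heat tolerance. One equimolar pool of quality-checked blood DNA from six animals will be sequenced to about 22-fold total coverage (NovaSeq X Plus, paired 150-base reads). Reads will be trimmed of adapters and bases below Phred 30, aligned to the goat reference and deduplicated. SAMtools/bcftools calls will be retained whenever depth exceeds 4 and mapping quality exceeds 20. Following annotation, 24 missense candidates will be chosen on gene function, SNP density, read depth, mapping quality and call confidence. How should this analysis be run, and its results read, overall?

The 24 shortlisted sites will be read as probable missense variants carried by at least one of the six goats, in genes worth examining for heat tolerance. Each will be reported with its amino acid change, depth, reference and alternative read counts, mapping quality and call quality.

The permissive first filter raises the possibility that they are artefacts, since a site with five reads and one or two mismatches is weak evidence. Some such calls will be in the full list. To spoil the shortlist, however, they would have to outrank thousands of real missense variants on depth, mapping quality and call confidence. At Phred 30, errors affect roughly one base in a thousand or fewer, so the chance of four independent reads out of 22 showing the same wrong base is below roughly one in a billion per site. A real allele on four of the pool's twelve chromosomes should give about seven reads.

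Misaligned gene copies can produce repeated mismatches and dense SNP clusters, but they usually also show poor mapping quality or excess depth. Ranking will therefore favour uniquely mapped, confident calls near the expected 22-fold coverage. An occasional false call could survive, but is unlikely to change the value of a list intended for follow-up.

With just under two reads per chromosome on average, the pool will miss some alleles present in only one or two copies. Read fractions will give only rough frequencies and no individual genotypes. This limits completeness without undermining well-supported calls.

The straightforward reading holds, and the analysis can proceed as planned. Most or all of the 24 should be real variants, suitable for individual genotyping and later tests of whether they affect heat tolerance.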